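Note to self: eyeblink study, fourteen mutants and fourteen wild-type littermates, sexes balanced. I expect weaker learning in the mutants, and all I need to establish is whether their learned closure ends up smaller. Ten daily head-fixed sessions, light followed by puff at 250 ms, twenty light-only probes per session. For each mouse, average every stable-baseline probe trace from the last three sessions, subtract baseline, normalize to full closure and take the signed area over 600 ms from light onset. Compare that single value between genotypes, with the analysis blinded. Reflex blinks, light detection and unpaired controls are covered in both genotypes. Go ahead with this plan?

The air puff teaches the association, but it also produces a reflex blink that would fall inside a 600 ms window. Because only light-alone probes are analyzed, that blink cannot enter the area. The puff could also be a weaker stimulus for mutants, a possibility addressed by the reflex measurements in both genotypes.

The light can itself provoke a squint or startle, and repeated puffs can sensitize that reaction. Such movement would add area without reflecting an association. The unpaired controls cover this, while the detection tests address the possibility that mutants simply see the cue less well. Probes also act as brief extinction trials, but both groups receive the same number.

Head fixation and repeated corneal stimulation can leave an eye partly closed before a trial, reducing the room for further closure. Requiring a stable baseline and subtracting it limits the influence of ongoing movements and offsets, and by the last three sessions the mice have had a week of exposure to the apparatus. Normalizing to full closure removes differences in eye size and camera geometry.

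Averaging can flatten a peak when responses vary in timing, but it does not do that to area: the area of the mean trace equals the mean of the individual areas. Keeping the sign lets noise cancel, and including every stable probe retains failures and small responses that a threshold would discard. The window runs 350 ms beyond the expected puff, so moderately delayed closures still count. Area does merge frequency, amplitude and duration, which would matter for a claim about why closure is reduced. The stated question is only whether there is less learned closure overall.

Up to sixty probes give each mouse a reasonably steady value, and one value per animal makes the comparison a proper fourteen against fourteen. Littermates, balanced sexes and blinding deal with the remaining obvious sources of bias, although a subtle deficit could escape a sample of this size.

The measurement fits the claim, and the study should go ahead as written.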